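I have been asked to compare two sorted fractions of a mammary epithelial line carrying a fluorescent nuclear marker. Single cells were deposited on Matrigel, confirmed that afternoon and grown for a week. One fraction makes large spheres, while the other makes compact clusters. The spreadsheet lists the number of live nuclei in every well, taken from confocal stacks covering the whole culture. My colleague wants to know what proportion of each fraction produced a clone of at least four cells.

A quick tally of spheres would shortchange the compact fraction, because small clones can pass for empty wells. Among mouse mammary luminal progenitors, inspection can miss about half, enough to invent a frequency difference. If I had only visual scores and a question about progenitors, I would replate every well, blanks included, and look for secondary colonies.

These data, though, are nuclear counts from the entire volume of every well. A four-cell cluster is recorded just as a large sphere is, and reaching four cells is exactly what my colleague asked about. No qualifying clone is too small to register, so replating would add nothing to this answer.

I will do the ordinary calculation. For each fraction, I will divide wells with at least four live nuclei by wells with a confirmed founder, attach a binomial confidence interval, and compare the proportions. I will label the result as the frequency of clones reaching four cells in a week, and plot nuclei per clone alongside it.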